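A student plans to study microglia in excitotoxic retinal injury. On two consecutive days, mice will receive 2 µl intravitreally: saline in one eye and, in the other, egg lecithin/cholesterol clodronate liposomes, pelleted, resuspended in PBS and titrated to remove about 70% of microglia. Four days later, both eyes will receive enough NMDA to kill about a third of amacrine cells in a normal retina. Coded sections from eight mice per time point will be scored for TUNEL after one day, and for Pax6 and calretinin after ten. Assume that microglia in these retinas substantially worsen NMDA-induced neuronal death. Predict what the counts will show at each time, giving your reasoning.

Direct clodronate toxicity could mask protection, so the dose deserves a look. A typical preparation supplies roughly 10 µg per injection, enough for millimolar levels in about 5 µl of vitreous if released at once. However, pelleting removes most free drug, leakage is slow relative to clearance, and clodronate crosses membranes poorly. Neurons and other glia take up far fewer liposomes than microglia do. Cancelling a halving of NMDA injury would require the liposomes to kill about a fifth of amacrine cells, which is unlikely at a titrated dose.

Microglia could also return before the challenge. Repopulation generally takes a week or more, though, whereas most NMDA death occurs within a day or two. Partial recovery and the surviving 30% should reduce the benefit without abolishing it.

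I therefore expect fewer TUNEL-positive cells in clodronate eyes at one day, particularly in the inner nuclear and ganglion cell layers, and more Pax6-positive and calretinin-positive neurons at ten days. Saline eyes should retain about two-thirds of their amacrine cells. If depletion prevents a third to a half of the death, treated eyes would retain roughly 78–83%, so the survival difference will look proportionally smaller than the TUNEL difference.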